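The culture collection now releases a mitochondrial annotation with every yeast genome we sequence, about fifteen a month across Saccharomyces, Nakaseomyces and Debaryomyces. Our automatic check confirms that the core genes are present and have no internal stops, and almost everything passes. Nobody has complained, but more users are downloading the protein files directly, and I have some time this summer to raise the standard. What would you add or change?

I would first add a comparison of every protein against a small curated reference set for its genus. Wrong starts, missed short exons and truncations can all pass your present check. As starting thresholds, flag anything with under 95% alignment coverage in either direction, a length difference over 5%, a start other than ATG or a missing stop, allowing more latitude in length for VAR1. Inspect flagged alignments by eye, particularly at N termini and at COX1 and COB exon junctions.

Next, make the rules specific to each genus. Saccharomyces and Nakaseomyces use translation table 3, whereas Debaryomyces mitochondria use table 4. Both read TGA as tryptophan, so the wrong table changes residues without creating stops. Debaryomyces also needs the seven complex I genes on its expected list.

If you annotate with MFannot, define coordinates with table 4 (`-g 4`) for all three genera. Under table 3 it can extend genes to an upstream ATA, which is not an established start in yeast mitochondria. For Saccharomyces and Nakaseomyces, then translate the joined exons yourself with table 3 and record that table in the release.

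Then test the download itself by regenerating the proteins from the released genome and annotation and requiring an exact match. Flag genes that touch contig ends or have poor read support. Put the strain, translation table, version and any partial status in the FASTA headers, since these users may never see a README, and label intron-encoded proteins separately.

I'd spend the summer curating two or three references per genus and running the back catalogue through these checks, reissuing corrections with a changelog. Keep a few deliberately broken annotations as tests, so you know the checks can fail.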